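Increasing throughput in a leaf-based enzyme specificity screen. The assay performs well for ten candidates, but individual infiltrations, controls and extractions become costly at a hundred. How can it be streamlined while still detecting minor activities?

I would pool candidates in groups of four or five, then retest members of positive pools individually. A hundred candidates becomes 20 to 25 mixtures. Keep each strain at an OD600 of about 0.1 to 0.2, with p19 and any pathway partners in a common master mix, and the total near 1 or below.

First test your weakest known activity diluted with four inactive candidates. If it disappears, use pools of three. Keep known strong enzymes separate, since they can consume shared substrate or mask minor products. If most candidates are likely to be active, skip pooling, because nearly every pool will need unpicking.

In that case, infiltrate two to four well-separated patches per leaf, randomising positions across three plants. Share one empty-vector control per plant and a positive control per batch. Use separate leaves if products are mobile.

At about five days, punch equal numbers of discs into 96-well tube racks, bead-mill, and extract once in roughly 300 microlitres of 80% methanol with internal standard, if that suits your products. Sampling by area eliminates weighing.

Protect sensitivity with targeted LC-MS/MS and blanks after strong samples, then confirm marginal hits in whole leaves. Freeze spare discs at harvest so that doubtful measurements can be repeated without new plants.

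If you are screening CYP79s by their glucosinolate products, report unsubtracted values beside the controls. An active CYP79 can suppress the leaf's own background, so subtraction may erase a minor activity. To check, choose a positive control that does not use the amino acid concerned and see whether the background falls.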